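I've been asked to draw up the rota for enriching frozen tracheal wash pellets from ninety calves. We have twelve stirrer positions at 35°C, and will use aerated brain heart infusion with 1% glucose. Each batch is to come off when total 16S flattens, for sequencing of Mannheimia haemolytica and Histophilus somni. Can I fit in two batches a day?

That depends on a finish line drawn by the most vigorous members of a mixture. Anything with a longer lag gets assessed before it has performed, and is written off. I remember that a drug which promptly arrests some dividing human cells seems useless in fly cells on the same timing. It just acts later there, probably because it enters slowly.

My slow case would be H. somni. With a rota built around total growth, I could undercall it in all the batches and put that down to its need for CO₂ and supplements. Yet from nasopharyngeal swabs it can grow in this broth, topping out around 14 hours, versus 8 for M. haemolytica and 10 for 16S. That comes from few animals, and washes may behave differently.

So the first slot goes to known-positive and known-negative washes, in 14 mL each. I'll pellet 1 mL at 0, 8, 10, 12, 14 and 16 hours, plot each species' qPCR by culture status, and adopt the time when both are highest together. Meanwhile, I'll pencil in one 14-hour batch nightly.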